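Two simulations with matching calcium depth profiles seem, at a glance, to agree about binding to a membrane. They may differ greatly, because ions touching lipids and ions still wrapped in water occupy the same depths. Only counting contacts separates them.

Optical maps of mouse hearts invite a related mistake. Light collected over the thin right ventricle probably includes some from the underlying septum, so the wall seems to activate late. In each case, the readout lumps its target together with whatever lies close by.

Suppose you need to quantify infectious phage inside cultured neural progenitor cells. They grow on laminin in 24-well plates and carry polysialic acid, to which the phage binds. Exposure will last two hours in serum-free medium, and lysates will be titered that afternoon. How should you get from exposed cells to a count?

Lysis likewise merges the target with its surroundings. Internal phage is the equivalent of the bound ions or ventricular signal, while surface phage matches the hydrated ions or presumed septal light. Left in place, it makes attachment look like uptake. Unlike those signals, plaques cannot be sorted by reanalysis, so separation must come first.

Acid can leave this phage on neuroblastoma cells while damaging them, and proteases achieve only partial inactivation. Competition with soluble receptor works there, but needs checking in progenitors.

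1. Wash twice with medium.
2. Incubate three times, for five minutes each at 37 °C, in fresh medium containing 1 mg/mL polysialic acid.
3. Wash five times with PBS and inspect morphology.
4. Trypsinize briefly, pellet at 400 × g for four minutes, and wash twice.
5. Lyse for one hour in buffered 2% deoxycholate, having confirmed that the phage tolerates it. Leave matched cells unlysed.
6. Check that controls loaded at 4 °C strip to background.
7. Report the lysed titer minus the unlysed titer.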